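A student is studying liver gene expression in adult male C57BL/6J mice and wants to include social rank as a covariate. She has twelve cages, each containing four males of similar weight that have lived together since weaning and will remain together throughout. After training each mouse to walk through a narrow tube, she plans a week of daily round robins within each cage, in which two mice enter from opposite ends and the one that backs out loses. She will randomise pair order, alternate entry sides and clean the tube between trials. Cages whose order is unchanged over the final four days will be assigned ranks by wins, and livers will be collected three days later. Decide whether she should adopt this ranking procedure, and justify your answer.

The procedure has to provide a repeatable ordering within each cage that still applies when the livers are collected, without itself seriously disturbing expression.

One possible failure is that the tube measures size or familiarity with the apparatus. The mice are of similar weight and all are trained, so neither explanation has much force. Side preference, fatigue tied to pair order and residual scent are addressed by alternation, randomisation and cleaning.

A subtler possibility is that repeated contests create the order, since winning tends to promote further winning. That would matter most among strangers or newly formed groups. These males have lived together since weaning and have had ample time to establish relationships. Testing may reinforce those relationships, but she wants a covariate describing their standing near collection and is making no causal claim about lifelong rank. Likewise, tube rank need not agree perfectly with fighting or territorial marking to serve as a standard operational measure of dominance.

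Rank could change before collection. However, four days of unchanged order, unchanged cage membership and a gap of only three days make widespread reversals unlikely. Handling and contests could also alter liver transcription, but every mouse has the same three daily pairings, and acute stress responses should largely subside within that gap. Lasting differences associated with social position are what the covariate is meant to capture.

Finally, some cages may fail the stability criterion. That would reduce the number of ranked animals and confine conclusions about rank to stable groups, but it would not invalidate the ranks assigned. From general knowledge of this strain, small, long-established male groups commonly form stable tube hierarchies, so losing most cages seems unlikely. Forcing ranks onto unstable cages would mainly add noise.

None of these objections holds up strongly enough to warrant a change. With good confidence that it will give a usable measure of social rank, she should adopt the procedure as planned.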